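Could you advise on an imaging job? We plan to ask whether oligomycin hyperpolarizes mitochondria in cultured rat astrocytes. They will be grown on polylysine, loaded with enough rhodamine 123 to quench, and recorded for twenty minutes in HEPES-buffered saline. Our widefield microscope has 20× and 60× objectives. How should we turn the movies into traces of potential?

Start from the fact that your drug acts on the same organelle that houses your reporter. A treatment in that position can alter the reporter's output without altering what it stands for. Something comparable happens in slow enzyme assays followed by NADPH fluorescence, where the inhibitor indomethacin dims the light being measured and the calculated rates become unreliable.

For you, the vulnerable quantity is mitochondrial brightness. Quenching supposedly holds it steady, so that a darker cell means dye has been drawn out of the cytosol. In insulinoma cells, however, oligomycin dims the mitochondria themselves, and whole-cell traces show a convincing but false hyperpolarization. I don't know whether astrocytes do this, so build the test into your analysis.

Use the 60× objective and take your potential trace from the nucleus, where dye tracks the cytosol. Apply a spatial high-pass filter to pick out mitochondria, project the maximum over time, and draw nuclear regions that they never cross. Measure those in the unfiltered images, subtract background and divide by baseline. Finish with 1 µM FCCP, which should raise the signal.

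Then overlay the nuclear, filtered mitochondrial and whole-cell traces. A nuclear fall supports hyperpolarization, whereas a fall confined to the other two points to dimming.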